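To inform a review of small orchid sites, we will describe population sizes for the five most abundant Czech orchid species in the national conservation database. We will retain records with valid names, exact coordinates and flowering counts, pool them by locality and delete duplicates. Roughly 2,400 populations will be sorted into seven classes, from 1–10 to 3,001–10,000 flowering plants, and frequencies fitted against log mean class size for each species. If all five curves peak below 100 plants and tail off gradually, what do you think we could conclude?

You could conclude that, in all five species, the commonest size class among recorded populations is below 100 flowering plants, with progressively fewer populations in the larger classes. Small sites would be a normal part of the distribution even for the country's most abundant orchids, so a review that excluded them would omit a substantial share of known localities.

The point most worth checking is whether the unequal classes could create the peak. Seven classes spanning 1 to 10,000 imply roughly threefold steps above the first, which suits a logarithmic axis. The upper classes cover far more possible counts than the lower ones, so their width favors large populations. A peak below 100 appears despite that. Different boundaries could shift its exact position, and the first class is wider on a log scale than the rest, but this is unlikely to overturn the broad pattern. With roughly 480 populations per species on average, you also have enough data to describe that pattern well.

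I would report the median and the percentage of populations with 100 or fewer flowering plants for each species, calculated directly from the counts. These are easier to use in a site review than a fitted peak, and they will establish whether small populations form an outright majority. Give their share of all flowering plants too, because a few large sites in the tail may hold most of the individuals.

Keep the wording to flowering plants at recorded sites, since vegetative and dormant individuals are not counted. The curves describe how common each size is, and judging whether populations of that size persist would require repeated counts. For your review, the supported message is that a count of a few dozen flowering plants is ordinary for these species and does not by itself mark a site as unusually poor.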